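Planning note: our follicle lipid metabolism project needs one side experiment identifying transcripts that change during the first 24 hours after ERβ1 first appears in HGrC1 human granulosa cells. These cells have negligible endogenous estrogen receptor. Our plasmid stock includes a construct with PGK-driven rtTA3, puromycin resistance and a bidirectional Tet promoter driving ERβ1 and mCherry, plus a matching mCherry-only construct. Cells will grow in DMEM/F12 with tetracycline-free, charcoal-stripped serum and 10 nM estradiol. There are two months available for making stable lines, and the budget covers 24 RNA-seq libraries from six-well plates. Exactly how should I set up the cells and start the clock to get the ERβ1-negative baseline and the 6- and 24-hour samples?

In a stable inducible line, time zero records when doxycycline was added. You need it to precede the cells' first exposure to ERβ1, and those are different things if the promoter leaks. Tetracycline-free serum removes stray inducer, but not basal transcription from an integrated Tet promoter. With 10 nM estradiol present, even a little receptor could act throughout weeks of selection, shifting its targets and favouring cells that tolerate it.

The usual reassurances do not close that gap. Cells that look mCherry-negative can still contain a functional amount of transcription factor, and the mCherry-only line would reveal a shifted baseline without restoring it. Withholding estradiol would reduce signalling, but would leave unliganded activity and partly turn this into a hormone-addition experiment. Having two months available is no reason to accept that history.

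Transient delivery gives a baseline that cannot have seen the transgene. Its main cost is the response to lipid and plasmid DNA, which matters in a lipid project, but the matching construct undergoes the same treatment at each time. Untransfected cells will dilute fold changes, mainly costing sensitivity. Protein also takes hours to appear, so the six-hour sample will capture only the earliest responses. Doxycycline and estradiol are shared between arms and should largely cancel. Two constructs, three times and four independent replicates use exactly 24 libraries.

The cells are specifically HGrC1, and their history has not yet entered the argument. Before putting a regulated vector into an established line, it is worth asking what was introduced to make that line. Here the answer comes from limited experimental evidence on these cells, as principles would not supply it: they were immortalized using Tet-Off and still make tTA. This activates Tet promoters when doxycycline is absent, so expect sustained expression even in tetracycline-free serum. Bright red cells after a drug-free trial transfection would be the sign.

That makes a receptor-free stable line improbable, however many clones you screen. It also means you can omit doxycycline from both arms, since the host should switch on the incoming plasmid itself.

Transiently transfect parental cells, because stable lines risk being on throughout selection. Plate in your estradiol medium, harvest baseline wells, and start the clock by adding the DNA without doxycycline. Collect at 6 and 24 hours in four separate runs, comparing against time-matched mCherry transfections. Check in a spare well that expression is detectable by six hours before committing the libraries.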